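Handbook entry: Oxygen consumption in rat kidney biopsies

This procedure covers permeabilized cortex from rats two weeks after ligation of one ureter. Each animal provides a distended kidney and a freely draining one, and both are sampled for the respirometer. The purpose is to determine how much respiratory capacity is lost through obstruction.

Calling equal rates "preserved respiration" could overlook two impaired kidneys.

1. Operate on sham rats alongside the others, leaving the ureter untied. The draining kidney is an uncertain baseline because it carries extra load and shares circulating injury signals.
2. Assay sham, draining and obstructed tissue together, so batch differences cannot mimic injury.
3. Report obstructed minus sham as the effect, because subtracting sides erases any shared loss.
4. Estimate draining minus sham with a confidence interval. Impairment can be substantial in mice, but that evidence is limited, and rats need their own check.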